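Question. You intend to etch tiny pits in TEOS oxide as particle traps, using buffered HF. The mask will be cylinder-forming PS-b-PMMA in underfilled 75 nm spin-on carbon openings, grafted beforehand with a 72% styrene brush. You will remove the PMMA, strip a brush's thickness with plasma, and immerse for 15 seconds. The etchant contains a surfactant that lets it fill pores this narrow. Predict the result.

Model answer. Trapped air is unlikely, given the surfactant. More important is that the openings have sides of one substance and bottoms of another, so a common coating may not equalise them. A bottom that prefers the pore-forming block can recruit a sheet of it, and the matrix blocks linked to that sheet seal the pore's lower end.

The acid would therefore arrive at PS instead of oxide. Expect pits to be absent or irregular, inviting the false conclusion that the dip was too short.

The brush can make carbon PS-wetting while leaving TEOS PMMA-wetting, possibly through poorer grafting. The resulting PS plug is tens of nanometres thick, far beyond the planned plasma's reach. Determine its thickness from a TEM section of a developed sample. Etch directionally in oxygen for that thickness divided by the in-hole rate, adding a margin and checking that the mask survives, before the sample goes into the HF.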